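**Counting rare changes**

Gene disruption in malaria parasites is meant to reveal which genes are indispensable. Yet constructs sometimes fail for technical reasons, however often selection is repeated. In a family of mostly dispensable genes, such failures can outnumber true requirements, so essentiality needs a separate test by conditional inactivation.

Viral RNA sequenced from a mosquito's artificial bloodmeal can carry rare false substitutions, probably from oxidation. They pass quality filters and exaggerate diversity. In both cases, a modest error rate across many ordinary items produces a substantial list of apparent exceptions.

**Worked case**

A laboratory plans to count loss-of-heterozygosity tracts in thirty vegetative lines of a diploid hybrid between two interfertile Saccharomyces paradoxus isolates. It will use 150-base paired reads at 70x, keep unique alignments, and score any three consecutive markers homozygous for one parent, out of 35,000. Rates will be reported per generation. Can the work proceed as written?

Nearly all those markers should be unchanged, so even infrequent miscalls could compete with real events. They correspond to the dispensable genes and unmutated bases, while a false triplet corresponds to the failed construct or damaged base. The rate may come out too high.

Hybrid baker's yeast yields false tracts below ten SNPs, particularly at two or three, despite such coverage and careful alignment. Diploid genotyping error is the suspected cause. For this relative, treat ten as a provisional minimum. Sequence four sister spores from each of several lines, and mark candidates that segregate 2:2 or 3:1, rather than 4:0, as contradicted. Choose the smallest marker count at and above which contradictions vanish, and exclude unconfirmed shorter tracts from the rate.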